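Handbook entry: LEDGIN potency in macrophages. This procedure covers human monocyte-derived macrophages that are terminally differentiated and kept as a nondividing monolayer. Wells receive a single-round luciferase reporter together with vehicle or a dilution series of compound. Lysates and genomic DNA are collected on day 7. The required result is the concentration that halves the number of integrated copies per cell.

1. **Confirm the cell type.** Late harvests can mislead in dividing primary T cells, where expressing cells appear to be outgrown while silenced proviruses persist. These macrophages do not divide, so no population can outgrow another. Keep the standard day 7 harvest.

2. **Inspect the monolayers and extract DNA.** Exclude visibly toxic doses, as in any potency assay, because damaged cells give unreliable values.

3. **Measure integrated copies by nested Alu-LTR qPCR.** Unintegrated DNA lingers in cells that do not divide, so a total viral DNA assay would overcount. Include uninfected wells and reactions without the Alu primer to establish background.

4. **Normalize to a single-copy gene.** This corrects for differences in the amount of cellular DNA loaded.

5. **Divide each dose by the vehicle mean and fit the curve.** Report the concentration giving half the vehicle value as the integration IC50. No correction for differential growth is needed.

6. **Report protein-normalized luciferase separately.** Light depends on both the number of proviruses and their activity, so it cannot replace the DNA measurement.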